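A hurried observer, seeing many closely paired sister astrocytes in a three-week-old mouse's cortex, would conclude that these brain cells are still dividing briskly. In fact, division has almost ended. Sisters move apart more slowly as the tissue matures, and some probably remain together.

Any census has this weakness. The number present depends on how long each member stays, so slow departure exaggerates apparent success and fast departure conceals it. Consider a case from microbiology.

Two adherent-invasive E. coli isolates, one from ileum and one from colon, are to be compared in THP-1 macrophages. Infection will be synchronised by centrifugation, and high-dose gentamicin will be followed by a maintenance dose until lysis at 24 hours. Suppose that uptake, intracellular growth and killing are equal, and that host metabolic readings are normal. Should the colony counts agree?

The lysate is a census, and nothing given makes length of stay equal. A bacterium drops out of it on leaving its macrophage, just as sisters drop out of the pair count on separating. Here the error runs the other way, because the isolate that leaves faster dies in gentamicin and looks better cleared. Losing 10% every two hours instead of 1% would, if sustained, give roughly a threefold gap in a day. Bulk viability can stay normal while individual cells eject bacteria.

Release must therefore be measured directly. Wash twice, add antibiotic-free medium for two hours, and plate the entire supernatant (S) and the lysate (L). Report S/(S+L) beside retention from baseline, and withhold the label of poor survivor where release is high. Because optical density can miss early divisions, test each isolate by timed colony counts of macrophage-free supernatant, shortening the window if it multiplies.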